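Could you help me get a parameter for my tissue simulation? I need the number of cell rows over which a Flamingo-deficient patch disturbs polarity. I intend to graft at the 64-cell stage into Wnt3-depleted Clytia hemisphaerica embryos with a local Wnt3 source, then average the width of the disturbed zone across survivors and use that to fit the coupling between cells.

Disturbed zones arise in two ways here. Flamingo knockdown reverses only aboral neighbours, and only away from the Wnt3 source. Meanwhile, very roughly a third of grafts protrude and become aboral poles, turning cells far into the host regardless of knockdown. Your average would mix both effects into the coupling.

Prepare parallel controls without the Flamingo morpholino. Inspect actin side views of uncompressed embryos before measuring polarity, and set protruding grafts aside. Fit your simulation to the reversed aboral rows beside flush grafts distant from the source, using equivalent controls as the baseline.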